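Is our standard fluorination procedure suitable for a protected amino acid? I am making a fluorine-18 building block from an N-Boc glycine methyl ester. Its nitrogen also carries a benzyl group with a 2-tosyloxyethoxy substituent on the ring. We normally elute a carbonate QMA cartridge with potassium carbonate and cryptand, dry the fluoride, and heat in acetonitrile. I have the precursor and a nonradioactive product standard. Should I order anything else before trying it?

A quick answer based on the words "N-Boc methyl ester" would wrongly send you shopping for a new precursor and a chiral column.

That advice belongs to compounds such as tyrosine derivatives, whose alpha carbon is a stereocenter bearing a hydrogen. Hot, basic labeling can leave their N-Boc methyl esters almost racemic. Eluting with tosylate does little to prevent it, and the eluate still picks up base from the cartridge, more so after bicarbonate conditioning than after water alone. For those compounds, the strongest remedy appears to be bulkier protection, ideally N-trityl with a tert-butyl ester.

Yours is a glycine derivative. Its alpha carbon has two hydrogens, and the substituent you describe adds no stereocenter. Both precursor and product are achiral, so there is no configuration to lose.

Go ahead with your normal carbonate and cryptand procedure. Measure fluoride incorporation by radio-TLC, confirm identity by coinjecting your standard on ordinary HPLC, and check radiochemical purity. Any adjustment of base or temperature can be guided by yield and byproducts as usual.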